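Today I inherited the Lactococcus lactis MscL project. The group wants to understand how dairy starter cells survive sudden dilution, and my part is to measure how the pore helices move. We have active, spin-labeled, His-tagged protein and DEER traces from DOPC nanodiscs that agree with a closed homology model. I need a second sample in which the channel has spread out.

My instinct is to order shorter lipids to match a flatter protein. However, bulk thickness can mislead inside a scaffold. The E. coli channel remains shut in thin DMPC discs and expands in DSPC, which is longer and melts near 55 °C. I will therefore start with DSPC, remembering that transfer to other channels is untested.

I'll solubilize it in 20 mM cholate with 0.05% DDM and combine protein, untagged MSP1D1 and lipid at 1:1:80 by moles. The mixture gets 40 minutes on the bench, a night with adsorbent beads at 4 °C, and nickel purification. I won't heat the assembly, because poor lipid loading may be what creates tension.

To judge it, I'll normalize the measured distribution P and simulated closed distribution Q to unit sum. Overlap is Σ√(PQ), and earth mover's distance is Σ|F_P − F_Q|Δr, using cumulative distributions F and bin width Δr. I want lower overlap and greater distance than DOPC gives, across separate preparations. Only then will I request imaging to see whether the change really is flattening.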